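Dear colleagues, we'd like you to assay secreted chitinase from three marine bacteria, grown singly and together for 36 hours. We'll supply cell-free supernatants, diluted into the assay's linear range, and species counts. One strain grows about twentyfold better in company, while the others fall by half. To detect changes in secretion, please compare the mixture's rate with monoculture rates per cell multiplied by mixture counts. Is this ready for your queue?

Overloading the assay is the first thing most users ask about, and your dilutions already cover it.

We're less comfortable with extending a single measurement along a straight line to very different population sizes. If a product stops accumulating as its makers become numerous, that line overshoots for expanding populations and undershoots for shrinking ones.

Your helped strain would be credited with twenty times the enzyme, and any shortfall would read as suppression. The other two would be credited with half, though they might lose almost none. Amylase in soil bacteria can saturate with density, so that this arithmetic produces false interactions. We don't know that your chitinases do, so please test them.

Send a monoculture density series for all three strains, covering solo and mixed counts at fixed starting chitin and 36 hours. To raise the weak grower, try partners' spent medium at 1:40 to 1:10, ultrafiltered and verified free of chitinase activity. Different donors should give one common curve if density alone sets output. Chitinases can act synergistically, so we'll first check that rates add in mixed monoculture supernatants. If they do, we'll compare saturating with proportional fits, add the curves at your mixture counts, and report the observed rate against both that expectation and the plain monoculture sum.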